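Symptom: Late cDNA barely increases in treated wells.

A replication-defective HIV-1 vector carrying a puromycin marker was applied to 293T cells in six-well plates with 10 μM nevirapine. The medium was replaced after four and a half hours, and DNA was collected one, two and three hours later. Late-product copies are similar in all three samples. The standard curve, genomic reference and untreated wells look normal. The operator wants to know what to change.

The usual response is to repeat the run with more vector, which assumes that fresh medium should have restarted synthesis at once. After a long, high-dose pulse, several nearly flat hours are plausible even when everything works.

Keep the vector dose and extend the sampling. Collect at medium replacement, every hour and the following day, including untreated and continuously treated wells with matching medium changes. Judge recovery against the untreated wells' initial slope on a shared scale. Its duration is poorly established, so measure it before timing anything from drug removal.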